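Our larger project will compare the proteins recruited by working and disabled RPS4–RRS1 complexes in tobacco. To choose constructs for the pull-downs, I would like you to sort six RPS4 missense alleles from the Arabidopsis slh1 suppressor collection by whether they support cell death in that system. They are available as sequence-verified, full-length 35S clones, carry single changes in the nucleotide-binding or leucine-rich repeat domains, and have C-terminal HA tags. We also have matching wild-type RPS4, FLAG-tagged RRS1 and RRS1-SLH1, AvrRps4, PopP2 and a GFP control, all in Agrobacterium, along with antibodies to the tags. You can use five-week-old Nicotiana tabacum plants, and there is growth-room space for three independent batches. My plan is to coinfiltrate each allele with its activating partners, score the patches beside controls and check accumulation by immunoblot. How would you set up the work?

A dead patch will only help me choose constructs if it reports activation of the RPS4–RRS1 pair. RPS4 expressed from 35S can kill tobacco cells by itself, and RRS1 normally restrains that activity. An allele that escapes this restraint could therefore give convincing death with RRS1 and an effector while being unable to respond to the effector at all. I would call it working and then pull down the wrong kind of complex. I think this is a real risk, although I cannot predict which alleles it would affect, and a GFP-only patch would not reveal it.

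Their origin as slh1 suppressors does not settle the matter either. A partial defect that rescues Arabidopsis may be overcome by strong transient expression, so some alleles could still support death. That would be a valid result, since the pull-downs will also be in tobacco. Unstable protein could masquerade as a signalling defect, but my immunoblots address that, using tissue taken before collapse. The clones are sequence-verified and share a tag with wild type, so construct differences are unlikely to mislead me, and three batches should expose variation between plants.

I will go ahead, testing each allele with RRS1 plus AvrRps4, RRS1 plus PopP2, and RRS1-SLH1, beside wild-type RPS4 on the same leaf. My one addition is a matched patch of each allele, and wild type, with RRS1 and GFP in place of effector, at the same total bacterial density. I will blot at about a day and score through day five. Alleles that stay quiet without effector and kill on activation count as working, and those that accumulate with RRS1 but never kill count as disabled. Any that kill without activation, accumulate poorly or respond to only some triggers will stay out of the main comparison.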